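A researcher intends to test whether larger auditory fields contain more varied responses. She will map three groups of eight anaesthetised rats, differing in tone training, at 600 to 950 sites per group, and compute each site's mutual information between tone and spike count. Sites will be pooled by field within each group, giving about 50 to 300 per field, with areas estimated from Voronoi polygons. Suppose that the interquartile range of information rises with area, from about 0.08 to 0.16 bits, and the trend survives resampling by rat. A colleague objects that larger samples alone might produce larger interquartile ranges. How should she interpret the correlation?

She should take it as evidence that larger fields contain more varied responses, in the sense that their sites differ more in how much information they carry about the tones. The unequal sample sizes do not explain the trend.

The colleague's objection would be sound for the full range, which tends to grow as more observations bring in rarer extremes. The interquartile range behaves differently. It is the distance between the 25th and 75th percentiles, and sampling more sites from the same distribution simply locates those percentiles more precisely. There is a slight small-sample bias, but at 50 sites it is roughly a few per cent, and at 300 it is smaller still. On a value of 0.08 bits, that amounts to a few thousandths of a bit, whereas the observed increase is 0.08 bits, a doubling.

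The smaller fields will have noisier estimates, with a standard error of very roughly 15 to 20% for 50 independent sites. That noise scatters values in both directions and does not produce a systematic rise with area. The trend's survival under resampling by rat also indicates that it does not rest on one or two unusual animals or on treating sites from the same rat as independent.

She can report a positive association between field area and response diversity, with the interquartile range roughly doubling from the smallest fields to the largest.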